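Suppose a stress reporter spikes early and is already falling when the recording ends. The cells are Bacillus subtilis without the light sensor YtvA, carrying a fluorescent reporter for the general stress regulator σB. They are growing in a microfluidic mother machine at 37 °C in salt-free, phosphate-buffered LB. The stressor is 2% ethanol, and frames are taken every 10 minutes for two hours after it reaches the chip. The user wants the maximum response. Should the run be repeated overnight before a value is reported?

**Diagnosis.** Nothing is wrong. In this strain and device, 2% ethanol produces a transient spike, so an early rise followed by a decline is the expected trace.

A short recording does mislead when the stressor acts slowly. With 60 µg/ml mycophenolic acid, the same cells need about three hours to reach half their maximum and then remain bright, so a two-hour movie ends well short of the full signal. Ethanol at 4% also behaves differently, adding a sustained component. The treatment here is 2% ethanol, however, and the recording already contains the peak. A value taken hours later would understate it.

**Action.**

1. Keep the ethanol's arrival at the chip as time zero.
2. Discard dying or overcrowded lineages, which can produce false single-cell spikes.
3. Average the remaining lineages at each frame.
4. Subtract the mean pre-ethanol signal from the highest point of that average.

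Report this peak height and its time from the two-hour recording, and leave the overnight slot free.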